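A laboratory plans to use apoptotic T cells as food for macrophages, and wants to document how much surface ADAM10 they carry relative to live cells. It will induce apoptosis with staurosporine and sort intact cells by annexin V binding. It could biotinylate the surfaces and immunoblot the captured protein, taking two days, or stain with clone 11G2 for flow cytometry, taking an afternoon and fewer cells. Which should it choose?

The faster method depends on reaching one patch of a folded protein in surroundings that differ between samples. Whenever neighbouring material closes over such a patch, signal falls without any molecule departing. Even on a blot, subunits that remain assembled can keep an antibody from seeing a modification, which shows up when they are separated.

Here the plasma membrane itself may cover the patch. Apoptosis brings phosphatidylserine to its outer face, probably drawing ADAM10's disintegrin domain too close for 11G2 to bind. The cells stain almost negative while ADAM10-dependent shedding actually increases. The laboratory could thus record its preparation as nearly free of an enzyme that is still at work.

It should choose biotinylation, since 11G2 on its own cannot compare surface abundance across this divide. Equal numbers of sorted cells should be labelled on ice with membrane-impermeant biotin, quenched and lysed. After streptavidin capture, mature ADAM10 is measured on a denaturing blot. Some real loss remains possible, so equal bands should not be assumed. Include a no-biotin sample to reveal nonspecific capture, and probe for a cytosolic protein to confirm that the label stayed outside.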